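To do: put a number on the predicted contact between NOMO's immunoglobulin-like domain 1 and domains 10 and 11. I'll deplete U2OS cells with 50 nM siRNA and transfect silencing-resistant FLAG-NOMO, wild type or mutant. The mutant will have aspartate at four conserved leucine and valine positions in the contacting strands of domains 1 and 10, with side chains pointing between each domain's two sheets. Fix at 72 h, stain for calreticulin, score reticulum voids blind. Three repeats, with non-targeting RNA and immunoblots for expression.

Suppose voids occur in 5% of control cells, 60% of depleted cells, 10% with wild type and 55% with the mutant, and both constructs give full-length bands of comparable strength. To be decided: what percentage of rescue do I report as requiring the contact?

Void scoring responds to whether NOMO works, whatever the reason for failure. Wild type lowers voids by 50 percentage points and the mutant by 5, so the mutant loses 90% of the rescue.

The difficulty is what the substitutions break. Leucine and valine side chains pointing between the two sheets of an immunoglobulin-like domain form its hydrophobic core, even when their strands lie at an interface. Burying charged aspartates there is very likely to unfold or seriously destabilise domains 1 and 10. That could disrupt NOMO's shape and other interactions, or leave it bound to chaperones. Comparable full-length bands exclude poor expression, but a denaturing blot cannot distinguish folded from misfolded protein. If the predicted contact did not exist at all, this mutant could readily give the same 55%.

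No percentage can therefore be assigned to the contact. The supportable statement is that core substitutions in domains 1 and 10 abolish about 90% of wild-type rescue. Testing the contact requires substitutions at outward-facing interface residues, with evidence that the domains remain folded and their binding is lost. Restoring both binding and rescue with a compensating charge swap would make the attribution convincing.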